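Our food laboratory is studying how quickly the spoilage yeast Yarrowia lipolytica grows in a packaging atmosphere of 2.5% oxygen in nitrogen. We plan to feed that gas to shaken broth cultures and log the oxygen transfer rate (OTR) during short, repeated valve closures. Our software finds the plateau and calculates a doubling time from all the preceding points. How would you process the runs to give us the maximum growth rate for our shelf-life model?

Set the fitting window yourself, keeping only the interval where ln(OTR) increases linearly with time. The slope is your growth rate, and ln(2) divided by it is the doubling time.

At 2.5% oxygen, anticipate hours of gradual flattening, which your software would include, making the yeast seem slower. The small headspace oxygen reserve shrinks whenever the valves shut and as the culture respires faster, reducing the driving force and probably softening the corner seen in air. This expectation rests on limited bacterial evidence, so examine the logarithmic plot and raw oxygen trace from a pilot flask.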